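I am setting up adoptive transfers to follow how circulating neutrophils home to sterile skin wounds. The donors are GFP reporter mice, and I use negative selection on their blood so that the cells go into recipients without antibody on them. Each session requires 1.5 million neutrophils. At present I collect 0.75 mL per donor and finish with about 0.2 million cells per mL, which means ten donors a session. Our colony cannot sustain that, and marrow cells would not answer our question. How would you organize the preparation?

I would try depleting the donors' platelets before you bleed them. Mouse neutrophils commonly travel with platelets attached, and these aggregates probably leave with the discarded fraction. Gentle centrifugation will not detach them, and a mobilizing drug would alter the population whose homing you want to follow. You might get two to three times as many cells, but that estimate is weakly supported and may vary with kit and anticoagulant, so begin with a pilot.

1. Look for CD41 on Ly6G-positive cells in untreated blood. Stay with your present procedure if it is rare, if native platelet-neutrophil complexes are part of your question, or if these donors must also provide platelets.
2. Once you have ethics approval, give depleting anti-GPIbα intravenously at a starting dose of 2 µg/g, several hours to a day before collection. Inject controls with an isotype antibody. Any mice carrying human FcγRIIA need close observation for shock or thrombosis.
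3. Use CD41 to establish that platelet counts have dropped by over 90%. Take care when handling the animals, as they will be prone to bleeding.
4. Collect terminal blood into anticoagulant, note its volume, and count neutrophils in a small sample before selection.
5. Work out yield as purified cells divided by blood volume, and recovery as purified cells divided by starting neutrophils. Higher yield with unchanged recovery would mean that treatment merely put more cells into circulation.
6. Measure the CD41-positive share of neutrophils before and after the kit. Compare the groups for purity, viability, CD62L, CD11b and adhesion, and check homing too. Platelet-free cells can adhere poorly on some surfaces under flow despite being healthy. Keep the treatment if recovery rises without activation.
7. Set donor numbers to cells needed ÷ (measured yield × volume per mouse), rounded up. If your yield doubled, that would be 1.5 ÷ (0.4 × 0.75), or five mice per session.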